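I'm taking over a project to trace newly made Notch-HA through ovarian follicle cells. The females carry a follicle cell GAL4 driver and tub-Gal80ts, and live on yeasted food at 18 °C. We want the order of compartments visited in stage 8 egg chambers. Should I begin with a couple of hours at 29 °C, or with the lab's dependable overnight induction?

The overnight rule tells me when the whole sheet is bright, whereas I need the first visible protein. Those times can lie far apart, probably because cells slip out of repression one by one. By morning, early follicle cells could have Notch all along the route, and I'd have lost the order.

In wing discs, two hours already reveals isolated cells with Notch in perinuclear endoplasmic reticulum. I can only suspect the same for this driver and tissue, so I'll pilot the short pulse. I'll fix at two hours beside unshifted controls, costain for Calnexin, and examine full-depth stacks at high magnification. Merged cells will mean a shorter pulse, and no cells a longer one. Once I have separate cells with perinuclear signal, I'll chase at 18 °C, sampling first at one, two and four hours.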